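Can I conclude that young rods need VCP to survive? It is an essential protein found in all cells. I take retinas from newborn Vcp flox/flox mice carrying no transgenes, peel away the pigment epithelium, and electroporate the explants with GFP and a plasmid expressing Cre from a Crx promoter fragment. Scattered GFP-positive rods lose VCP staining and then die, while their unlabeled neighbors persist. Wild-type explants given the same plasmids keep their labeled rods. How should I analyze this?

Yes, that reading is reasonable, and an ordinary comparison of the two genotypes will do.

An essential gene paired with a Crx promoter deserves a second look when Cre is inherited. Mice carrying the 12-kb promoter transgene also recombine in pigment epithelium and brain, so they can develop retinal whorls and general illness that get blamed on photoreceptors. For that experiment, you would choose the 219-kb BAC-Crx-Cre.

Your tissue first meets Cre in the dish, after the pigment epithelium has been removed. The donors developed with Vcp intact, and no tissue outside the neural retina receives the plasmid. You have no reason to import another driver.

Count GFP-positive rods per length of section at an early and a late time, using a rod marker and coded slides. The marker matters because bipolar cells express Crx too. Compare the decline between floxed and wild-type explants, treating each donor as one replicate. Your wild-type cultures already control for electroporation and Cre toxicity, and the surviving neighbors support a requirement within the targeted rods themselves.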